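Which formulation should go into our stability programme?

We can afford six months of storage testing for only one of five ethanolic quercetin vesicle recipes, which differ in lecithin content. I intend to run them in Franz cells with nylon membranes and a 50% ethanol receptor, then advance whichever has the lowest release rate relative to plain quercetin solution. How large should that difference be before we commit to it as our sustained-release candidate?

No size of difference is enough on nylon, because nylon can enlarge it. A lipid-rich quercetin formulation runs roughly three times slower there than on PTFE, while the solution's rate barely changes. Your winner could be the recipe that PTFE ranks fastest.

Run all five and the solution in replicate on hydrophobic 0.2 µm PTFE, presoaked for an hour in 50:50 ethanol and water by volume. Its accuracy is unproven, but it retains less drug and shortens lags. Choose your stability candidate from those runs.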